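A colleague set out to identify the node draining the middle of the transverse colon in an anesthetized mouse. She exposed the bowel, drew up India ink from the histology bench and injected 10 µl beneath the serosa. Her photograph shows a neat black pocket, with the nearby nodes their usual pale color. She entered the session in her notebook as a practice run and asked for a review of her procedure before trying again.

Most people would first adjust the needle depth and repeat the injection. Her pocket, however, already shows correct placement. The thing to change is the ink. In the mouse intestinal subserosa, India ink forms a local deposit without visible drainage, as does graphite suspension, so pale nodes say nothing about this segment's connections.

Switching to 2% Evans blue or Chicago blue would produce color in the nodes, but with too much spread for a clean assignment. She needs black Chinese calligraphy ink, which holds its position and marks the node within seconds. The AMI brand is known to work.

I recommend that she first qualify the bottle in the ileum, using it as supplied because no optimal dilution has been established. It passes if the spot remains compact and both a lymphatic and a node turn dark within a minute.

For the colon, she should arrange the nodes in view and turn on the camera before injecting. With a 29G needle lying horizontally and its bevel upward, she should deliver 10 µl and look for the same small pocket as before. She can then follow the black vessel and photograph its destination at one minute. Should good pockets again fail to drain, another ink is the first remedy.

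The expected destination is the smaller colonic node. The large node nearest the caecum serves the caecum and ascending colon, and the caudal node serves the descending colon.

For independent support, she should give separate mice fluorescent antigen at that site and examine the nodes by flow cytometry 24 hours later. Only the mapped node should contain labeled dendritic cells. Each node needs its own tube, as pooling can cut the signal to about a quarter.

This advice rests on visual observations with one brand of each ink. Another India ink formulation might work, but it would have to pass the same ileal check.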